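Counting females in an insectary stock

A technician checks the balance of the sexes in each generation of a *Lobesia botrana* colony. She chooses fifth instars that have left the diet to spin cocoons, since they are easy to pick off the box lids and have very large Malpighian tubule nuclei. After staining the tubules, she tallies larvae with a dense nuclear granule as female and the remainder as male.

This routine can undercount females. The granule, or W body, changes as the animal develops and its nuclei gain ploidy. In females of this species it is conspicuous at the third instar, very small or undetectable in large fifth-instar nuclei, and fragmented in the adult. A well-stained wandering larva without one may be of either sex. The technician should sample third instars instead, confirming that known females of that age consistently show the granule. If she must use wandering larvae, she should count a male only when she finds testes.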